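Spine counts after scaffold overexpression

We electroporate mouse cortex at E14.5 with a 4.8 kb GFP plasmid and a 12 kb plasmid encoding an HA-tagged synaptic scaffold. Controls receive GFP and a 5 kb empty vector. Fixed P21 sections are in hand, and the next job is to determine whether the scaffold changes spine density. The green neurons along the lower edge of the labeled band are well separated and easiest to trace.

1. Stain for HA before selecting cells, because GFP does not guarantee scaffold expression. Small plasmids appear to penetrate farther from the ventricle, reaching older cells that settle deeper. Large ones favor cells at the ventricular surface, whose later-born progeny settle superficially. Dilution would predict the reverse.

2. Measure distance from the pia for double-positive and GFP-only somata within each brain. Expect overlapping bands, offset by perhaps a few tens of micrometers. The easily traced lower cells are the likeliest to lack scaffold, so including them could hide an effect.

3. Count spines on confirmed HA-positive neurons and on controls at comparable positions within the labeled band. Otherwise, differences in depth and birth date could pass for a phenotype. Treat animals as replicates.

4. For the next litter, match reporter, effector and control lengths, and confirm similar supercoiling on an uncut gel. Equal molarity alone leaves the mobility bias intact.

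5. Verify co-expression in a pilot, because penetration is inferred from limited expression data and no formula predicts your offset.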